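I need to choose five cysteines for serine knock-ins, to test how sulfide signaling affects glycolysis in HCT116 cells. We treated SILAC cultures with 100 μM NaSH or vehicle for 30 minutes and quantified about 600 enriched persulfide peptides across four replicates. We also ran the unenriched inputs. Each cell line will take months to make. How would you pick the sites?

Most people would sort by fold change and take the top five. But a brief NaSH treatment can leave virtually no sites measurably raised, so you could spend months editing cysteines ranked by noise. Your 600 peptides may simply reflect basal persulfidation.

1. Divide each ratio by the median for non-cysteine input peptides. Keep cysteine peptides quantified in at least three replicates.
2. Look for 1.3-fold increases with p ≤ 0.05 in a one-sample t-test of log ratios. Distrust scattered hits that fail multiple-testing correction.
3. Before ordering guides, pilot NaSH beside 200 μM Na₂S₄ for 30 minutes, each against vehicle. Polysulfide should lift most sites. If both stay flat, troubleshoot the assay.
4. If only polysulfide works, vary the NaSH dose and duration, then choose sites that rise reproducibly. Polysulfide hits show susceptibility without establishing a response to NaSH.

The evidence on sulfide salts is mixed. They can increase total persulfidation in some cells after 1 to 24 hours, and the cause of that difference is untested, so check total signal in your line too. A flat result would still leave other effects on glycolysis possible.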